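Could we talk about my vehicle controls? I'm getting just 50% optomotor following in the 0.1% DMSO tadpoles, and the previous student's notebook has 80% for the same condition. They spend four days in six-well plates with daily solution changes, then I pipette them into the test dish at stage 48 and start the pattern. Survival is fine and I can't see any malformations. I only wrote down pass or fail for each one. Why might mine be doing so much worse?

My best bet is that they're still startled from pipetting, since you start the pattern straight away. Transfer them gently with a wide-bore pipette and allow 10 to 15 minutes with the pattern still.

Next, check the previous student's pass criterion and feeding schedule. Well-fed tadpoles often just hover, and excluding stationary animals could alone turn 50% into 80%. To get more swimming, leave food out of the last solution change, about 24 hours before testing. DMSO at 0.1% is rarely the problem.

Compare immediate and delayed starts in fed and fasted siblings, about 20 per group. Film them and score with, against or stationary. Early freezing or darting that fades with rest points to handling, and hovering mainly in the fed groups points to feeding, while steady swimming in random directions suggests checking stripe contrast and speed.

If neither rest nor fasting helps, compare wells with roomier dishes, each with and without DMSO, to separate housing from vehicle.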